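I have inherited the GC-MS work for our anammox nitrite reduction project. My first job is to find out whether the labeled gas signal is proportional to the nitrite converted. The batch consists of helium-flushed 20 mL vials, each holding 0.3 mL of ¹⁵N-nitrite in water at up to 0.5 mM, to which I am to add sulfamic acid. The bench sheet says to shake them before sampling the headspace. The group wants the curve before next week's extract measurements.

Is there any reason to depart from the sheet? I would avoid shaking if these vials held anammox extract turning over nitrite with ascorbate and phenazine. There it has been observed to lower activity, although the evidence is limited and the cause unknown.

These vials contain only nitrite, water and sulfamic acid. There is no enzyme activity to lose and no oxygen-sensitive electron donor. The reaction runs to completion and gives stable N₂, and I am measuring a final amount. Shaking simply mixes the reagents and equilibrates the gas, so I will follow the sheet.

1. I will check that the series includes replicates and a nitrite-free blank. At 0.3 mL, concentrations from zero to 0.5 mM correspond to zero to 150 nmol per vial.
2. I will inject the same volume of helium-purged sulfamic acid into every vial, enough to acidify it and provide a large excess over the highest standard.
3. I will shake all the vials as directed and bring them to the same temperature. An extra top standard, left longer, will tell me whether the signal has reached its plateau.
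4. I will inject equal headspace volumes and record masses 28 and 29. Each N₂ molecule takes one nitrogen from nitrite and one from sulfamic acid, so one mole of labeled nitrite gives one mole of mass-29 gas.
5. I will correct for natural mass-29 background and for the label's stated enrichment. An unusually high mass-28 signal will flag an air leak.
6. I will plot corrected peak area against nanomoles of nitrite, fit a line and inspect the intercept and residuals. Very little N₂ stays dissolved at this gas-to-liquid ratio, and the fraction is the same throughout the series.

If the line is straight and its intercept is near zero, I can report a proportional response over this range.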